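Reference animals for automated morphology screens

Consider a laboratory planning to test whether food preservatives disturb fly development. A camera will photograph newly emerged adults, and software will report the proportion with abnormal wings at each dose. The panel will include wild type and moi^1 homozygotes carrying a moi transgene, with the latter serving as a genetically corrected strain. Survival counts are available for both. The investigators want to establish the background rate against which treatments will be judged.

A strain that survives is not necessarily corrected. Moi and dTgs1 are functionally independent proteins made from one transcript, and moi^1 affects both. Homozygous larval brains contain about half as much dTgs1 as heterozygous ones. A moi transgene leaves this shortage in place, so about a fifth of adults can be expected to show defective wing expansion and ptilinum retraction on untreated food. Subtracting that background would still leave a screen conducted in impaired animals.

First, replace the transgene with the full moi-dTgs1 genomic fragment under the tubulin promoter. This is the step that matters most, since it restores dTgs1, strongly reduces the adult defects and improves larval movement.

Second, leave both coding sequences intact. Inactivating dTgs1 may look like a sensible guard against excess dosage, but a catalytically dead version leaves nearly as many adults affected as moi alone. Animals carrying one or two copies of the complete construct are viable.

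Third, raise untreated rescued flies alongside matched controls, and allow time for normal wing expansion before imaging.

Fourth, count every adult before sorting or filtering. Software that rejects an unexpanded wing as a bad image conceals incomplete rescue just as a person discarding malformed flies does. Inspect rejected images, and calculate the background rate as affected adults divided by all adults scored.

If the panel later includes another allele of a bicistronic locus, depletion should be tested rather than presumed. Compare its single-gene rescue with matched controls for partner-related defects, adding a blot where an antibody exists. Retain a rescue that proves normal. Otherwise, try both genes, and investigate background, insertion site and expression if the deficit persists.

For the present screen, set the corrected strain's background rate using untreated moi^1 flies that carry the complete construct.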